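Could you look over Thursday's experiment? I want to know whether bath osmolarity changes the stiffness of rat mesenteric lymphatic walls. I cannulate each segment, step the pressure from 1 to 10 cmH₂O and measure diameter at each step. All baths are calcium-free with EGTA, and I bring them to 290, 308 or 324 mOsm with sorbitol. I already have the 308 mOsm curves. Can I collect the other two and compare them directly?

Yes, go ahead. Sorbitol causes trouble when the readout is spontaneous pumping, because it can lower contraction frequency independently of osmolarity. That work calls for a glucose check and brief, validated mannitol exposures. Your calcium-free EGTA baths abolish active contractions, so there is no rhythm to suppress.

Keep your solutions and verify them with an osmometer. Use the same temperature, pressure steps and settling times as before. Divide each diameter by that segment's diameter at a common reference pressure, then compare the passive curves, counting animals as your replicates.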